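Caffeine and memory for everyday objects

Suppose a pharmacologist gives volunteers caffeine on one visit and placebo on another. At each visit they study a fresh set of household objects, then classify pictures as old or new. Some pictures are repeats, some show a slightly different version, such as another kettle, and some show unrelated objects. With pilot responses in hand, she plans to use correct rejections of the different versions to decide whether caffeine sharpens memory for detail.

A volunteer may call the second kettle new because its handle has changed, or because the first kettle never comes to mind. Better detail memory and poorer retrieval can thus both increase rejections.

She should offer "old," "similar" and "new," with fixed definitions. For each visit, she should calculate P(similar | different version) − P(similar | unrelated object), then compare treatments within volunteers. Scoring "new" as success could give the opposite ranking. Evidence for such reversals comes from emotional scenes, so she should check by also reporting P(new | different version) − P(new | repeat).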